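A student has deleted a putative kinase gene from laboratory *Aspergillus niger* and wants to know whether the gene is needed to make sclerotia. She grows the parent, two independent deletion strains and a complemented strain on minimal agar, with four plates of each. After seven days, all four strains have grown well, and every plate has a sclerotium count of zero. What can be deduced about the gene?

Let the parent average P sclerotia per colony, and let the mutant retain a fraction f of that output. The observable difference is P(1 − f). On ordinary media P is essentially zero, so every f gives the same result, however many plates are counted.

She must therefore raise P by spreading 25–100 conidia on malt extract agar with 1% (v/v) Triton X-100 and incubating for six days at 30°C. Minimal and complete bases fail even with detergent. Provided the parent responds and the mutant grows adequately, the mutant's mean divided by the parent's, within one run, estimates f for Triton-induced sclerotia.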